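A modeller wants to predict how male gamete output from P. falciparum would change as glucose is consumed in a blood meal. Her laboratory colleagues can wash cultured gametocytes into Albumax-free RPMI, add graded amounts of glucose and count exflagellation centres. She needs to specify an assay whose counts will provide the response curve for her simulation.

Write the expected count as N = M × H(s) × f(G). Here M is the culture's capacity, H describes support from serum fraction s, and f is the desired glucose response. The cells experience:

G ≈ added glucose + s × serum glucose + culture glucose × rⁿ

The last term represents n washes, each leaving fraction r.

Recovering f requires small background glucose and stable H. With serum glucose at 5 mM, s = 0.1 contributes 500 µM. That exceeds saturation near 300 µM, so the simulation would inherit a flat curve. Setting s = 0 removes this contribution, but H then fluctuates between experiments, making even the plateau unreliable.

At s = 0.001, support remains full while serum contributes 5 µM, against a midpoint near 100 µM. She should therefore specify 0.1% human serum for three brief washes and activation, titrate glucose from 0 to 0.1 g/L, normalise to same-culture controls with glucose and 10% serum, and fit a four-parameter curve.

These approximate values describe one strain in vitro, so her colleagues should first verify the serum level, with and without glucose, across three cultures.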